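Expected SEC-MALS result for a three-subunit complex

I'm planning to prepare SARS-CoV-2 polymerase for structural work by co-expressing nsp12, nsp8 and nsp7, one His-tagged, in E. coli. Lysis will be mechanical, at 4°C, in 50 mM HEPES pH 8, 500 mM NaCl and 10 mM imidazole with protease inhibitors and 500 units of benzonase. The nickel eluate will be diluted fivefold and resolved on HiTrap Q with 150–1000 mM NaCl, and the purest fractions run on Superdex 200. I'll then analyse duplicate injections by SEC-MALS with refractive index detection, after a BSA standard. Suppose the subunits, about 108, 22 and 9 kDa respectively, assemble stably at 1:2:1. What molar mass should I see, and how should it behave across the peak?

Let's add up the subunits: 108 + 2 × 22 + 9 gives 161 kDa. Now suppose we measure something else, despite a good BSA standard and matching duplicates. What could both have missed?

Bound nucleic acid is one candidate, since benzonase works poorly in 500 mM NaCl and this complex binds nucleic acids. Shifting the mass by 10% would take roughly 25 base pairs on every complex. But the same salt weakens binding during nickel capture, and the Q gradient should then separate free protein from the more strongly retained nucleic acid and nucleoprotein. With gel filtration afterwards, that much carryover is unlikely. An A260/A280 near 0.6 would confirm its removal.

We could also carry over an excess of the tagged subunit. Free nsp7 or nsp8 should separate readily by size, however, and the Q step and fraction selection should remove most free nsp12. Given stable assembly, little will be regenerated on dilution.

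So we should see one main peak at about 161 kDa, within roughly 5%, with an essentially flat molar mass across its centre in both injections. Some scatter at the edges is normal because the signals are weak there. The elongated nsp8 arms may make it elute early, but won't change the MALS mass.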